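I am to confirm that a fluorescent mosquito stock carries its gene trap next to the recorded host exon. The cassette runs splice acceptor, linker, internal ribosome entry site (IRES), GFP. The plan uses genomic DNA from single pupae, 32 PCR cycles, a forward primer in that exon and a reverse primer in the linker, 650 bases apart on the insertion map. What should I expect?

An intron too long to amplify is the obvious worry, but 650 bases is an easy product.

What catches my eye is that detection rests on one short, expendable stretch. When a target comes in several forms, those missing that stretch get scored as absent. In a gene trap, splicing can skip to a cryptic acceptor just before GFP, discarding linker and IRES while the animals still glow. For transcripts, I would therefore prime inside GFP and read the junction from the sequence.

But that failure requires a spliced template, and mine is genomic DNA. Cryptic splicing may well happen in this stock, yet the chromosome keeps its linker regardless. I expect a 650-base band from carriers if the record is right, and none from wild type. I'll run the PCR with the primers as planned.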